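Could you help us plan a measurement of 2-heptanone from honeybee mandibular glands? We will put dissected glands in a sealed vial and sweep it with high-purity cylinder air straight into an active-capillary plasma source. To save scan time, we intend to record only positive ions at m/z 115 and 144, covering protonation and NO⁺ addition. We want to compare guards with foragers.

Humidify the air first, or you may miss the ketone at both masses. In very dry gas, the dominant reagent can be m/z 29, probably N₂H⁺. It protonates the ketone, so little NO⁺ adduct forms, and the roughly 320–350 kJ/mol released fragments nearly all the MH⁺. You would see mostly 45 and 55, as though collision energy had been applied. Send three quarters of the flow through pure water, allow at least eight minutes, and hold humidity constant. Evidence across instruments is lacking, so confirm with a standard that 115 dominates before dissecting bees.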